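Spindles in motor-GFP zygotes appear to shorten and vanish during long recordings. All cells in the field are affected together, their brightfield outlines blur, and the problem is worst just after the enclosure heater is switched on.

This is almost certainly thermal focus drift. The heater expands the stage and objective, so spindles leave the imaged planes and seem to shorten. Bleaching or real spindle collapse would not blur the brightfield outlines. Refocus on an affected field to confirm that spindles return.

Run the heater for at least two hours beforehand, ideally overnight, with the oil and dish holder inside. Let the mounted sample settle for 15 to 20 minutes and keep the doors shut. Use hardware autofocus if available, or brightfield autofocus every few frames, and add 1 to 2 µm at each end of the stack.

If drift persists at a stable temperature, check for a drying agar pad or loose dish, and seal or clamp it. Exclude affected frames from length measurements.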